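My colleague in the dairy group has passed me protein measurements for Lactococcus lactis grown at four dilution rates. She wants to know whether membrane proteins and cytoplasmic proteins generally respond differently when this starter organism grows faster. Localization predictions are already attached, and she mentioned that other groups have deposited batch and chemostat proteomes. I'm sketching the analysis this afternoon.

Most people would draw a line through her four points for each protein and compare the two classes. I wouldn't trust that, because many slopes could switch direction in another laboratory, and the class difference could fade or flip with them.

So my first job is finding more conditions, ideally dozens. I'll accept any wild-type, steady-state dataset in which growth rate varies at least twofold, then standardize gene names and convert to copy fractions. Each source gets its own fits of log fraction versus growth rate, so that differences in extraction between laboratories don't become slopes. For proteins seen in most sources, I'll compute Σ(k/SE²)/Σ(1/SE²), where k is a slope and SE its standard error. Four points can look precise by chance, so I must examine the weights.

I'll show her each source's class difference and the sign agreement. I'll also redo the calculation on roughly 100 random condition sets per size, following the correlation between slope and class. There may be too little Lactococcus data for a plateau, in which case I'll tell her that we are probably understating the association.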